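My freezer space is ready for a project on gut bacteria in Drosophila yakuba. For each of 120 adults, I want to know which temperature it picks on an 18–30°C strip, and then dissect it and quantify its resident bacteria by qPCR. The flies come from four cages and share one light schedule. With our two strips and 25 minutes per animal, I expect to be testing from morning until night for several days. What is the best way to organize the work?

When D. melanogaster are tested singly, they find their preferred temperature in about three minutes and give much the same reading if left for 10–20. If your species does likewise, most of your planned bench time is unnecessary. It could even hurt, since preference can creep upward across the light period and add variation unrelated to bacteria.

I would organize the project in four stages.

First, standardize the strips. Apply Fluon to the walls and lids, allow ten minutes for the temperatures to level out, and maintain even lighting, about 25°C in the room and 50–65% humidity. Cross-check any infrared readings with a contact probe, because metal and plastic can bias them.

Second, find out whether D. yakuba is equally quick. The melanogaster evidence is itself sparse, so do not assume it transfers. Assign about a dozen spare adults to each of 3, 10 and 20 minutes, intermixed at the same time of day. Keep three minutes unless the readings shift by an amount that matters for the association you expect. Make sure that flies at the cold end can still walk away. Retesting some individuals the following day will show whether their choices are consistent.

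Third, set the timetable. Choose two hours in the flies' mid-afternoon and use them every day. Each strip handles the window length divided by the minutes for one trial and its handling. That is 24–30 flies with three-minute trials and one to two minutes of handling, compared with four under your plan. Two strips will finish in two or three afternoons. Cycle through the four cages on both strips.

Fourth, collect the data. Add a single adult, avoid disturbing it for three minutes, and write down the temperature at the place it has stopped. That one number is its preference, and no video is required. Transfer it to its own labeled tube for dissection, and verify the gradient before continuing.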